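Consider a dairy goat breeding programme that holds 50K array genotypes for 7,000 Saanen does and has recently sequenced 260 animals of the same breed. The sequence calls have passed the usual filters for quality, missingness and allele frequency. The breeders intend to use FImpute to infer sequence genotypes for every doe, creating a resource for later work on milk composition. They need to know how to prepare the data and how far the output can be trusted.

Begin by tallying array markers and sequence variants in consecutive, non-overlapping 1-Mb windows. Mark those with few markers, particularly where variants are also in excess. No threshold has been validated, so judge each window against the median of its chromosome.

Such windows probably reflect segmental duplications, assembly errors or extreme polymorphism. Their variants can pass ordinary filters, but the array carries too little information to tell their haplotypes apart. A few megabases of this kind can stop FImpute for an entire chromosome, and they tend to impute poorly even when it finishes.

Next, add any regions known to be difficult on the assembly in use, and watch the major histocompatibility complex and chromosome ends. Sheep coordinates do not transfer to goats. Unusual density does not guarantee failure, so marked windows can stay unless they block the run. When a chromosome aborts, delete its most extreme marked block from the reference genotypes, target genotypes and map, renumber the markers, and rerun before blaming memory.

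Then divide the sequenced Saanens into five groups. Withhold each from the reference in turn, reduce it to the array markers, and impute it. Plot the mean correlation between true and imputed genotypes for each window, because a bad region barely moves a chromosome average. Associations in windows below about 0.7 are suspect, and deleted intervals must be reported as untested.

Eagle phasing followed by Minimac3 is an alternative. It takes more computation and gives similarly accurate calls, but appears less prone to aborting, and its dosages are slightly more accurate. Difficult regions still impute badly, so start by retaining variants with R² above 0.4, and calibrate that cutoff by plotting cross-validated accuracy against binned R². Losses can reach roughly a third of intergenic and two thirds of missense variants, so inspect the discarded ones when seeking causal mutations.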